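Repeating a test, or adding another, gives little protection when one fault can mislead them all.

A fluorescent gene reporter may retain a fragment of the native protein. The antibody meant to validate it then binds the reporter itself, and the two signals coincide even in cells that should never express the gene.

Similarly, protein export can be timed by freeing a tethered cargo with biotin. Long starvation can delay this readout while other assays show normal transport, possibly by slowing release. More cargoes on that tether would share the ambiguity.

Consider a feeding experiment.

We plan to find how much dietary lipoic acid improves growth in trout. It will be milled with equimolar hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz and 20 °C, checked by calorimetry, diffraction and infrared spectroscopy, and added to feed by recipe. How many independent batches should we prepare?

Replication cannot remove an error that every batch shares. Like the overlapping stains, these checks can agree for the wrong reason, since all can reflect lost crystals without showing intact drug. Extra batches resemble extra tethered cargoes. The trout could be consistently underdosed, and their requirement overestimated.

Such milling can lose about 40% of lipoic acid, probably through local heat and shear, although the evidence covers one formulation. Before fixing batch numbers, assay several portions of a pilot batch by HPLC beside an unmilled mixture. Unlike a misleading signal, missing drug may require a new process, so compare spray-drying and freeze-drying if recovery is poor. Then set replication from the variation in assayed content, and weigh each batch as target dose divided by its measured loading.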